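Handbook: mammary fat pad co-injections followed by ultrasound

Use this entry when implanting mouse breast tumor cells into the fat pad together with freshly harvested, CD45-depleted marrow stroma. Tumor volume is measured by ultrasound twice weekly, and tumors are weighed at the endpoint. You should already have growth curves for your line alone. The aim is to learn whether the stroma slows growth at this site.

1. Fix the tumor inoculum and build the experiment around one stromal cell per ten tumor cells. The customary equal mixture can blunt suppression, and a twofold excess can erase it, however precise the imaging.
2. Run ratios of 0, 0.1, 1, and 2 with about twelve mice each, and consider 0.03. Dose evidence comes from melanoma and laboratories disagree, so check the curve for your line.
3. After a negative result at 1 or above, reduce stroma to 0.1 first. Removing tumor cells instead raises the ratio.
4. Do not compensate for disappearing stroma, because it probably acts early.
5. Repeat the best ratio independently, including equally numerous CD45-positive cells, to test reproducibility and specificity.
6. Only then sort by CD31 and CD105, since comparing fractions requires a working dose.
7. Measure Ly6G-positive cells, the likely mediators. Use depletion and isotype arms with and without stroma, because depletion itself can slow growth.
8. State the doses beside any null finding, since other doses may behave differently.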